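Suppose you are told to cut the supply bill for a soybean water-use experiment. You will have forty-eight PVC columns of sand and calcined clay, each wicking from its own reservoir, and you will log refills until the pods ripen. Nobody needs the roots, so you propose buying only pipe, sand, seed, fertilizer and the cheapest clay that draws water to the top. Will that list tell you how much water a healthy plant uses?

Most of us would strike off anything meant for sliding roots out, and that is how we lose an item the plants need. Soybeans in this arrangement grow stunted and shallow-rooted in bare PVC, perhaps from contact with the wall. Give them a polyethylene sleeve and they stay healthy and set seed. Your refill log could be perfectly accurate and still describe stunted plants, well-watered controls included.

So put the tubing back on the list. It goes in before the mix, and its bottom stays open for wicking.

Now look at your other saving. A wet surface tells you only that the clay moves water. Turface with sand does that nicely, yet here the leaves develop dead brown spots and the plants often die before maturing. Three parts granitic sand to two parts Safe-T-Sorb, by volume, supports healthy plants. A bargain clay has to prove itself through to maturity.

Could you economize next year? Randomize about five sleeved and five bare columns, feed them alike, water them generously, and see whether mature shoot mass, rooting depth and leaf health clearly match. This year, buy forty-eight sleeves and the Safe-T-Sorb.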